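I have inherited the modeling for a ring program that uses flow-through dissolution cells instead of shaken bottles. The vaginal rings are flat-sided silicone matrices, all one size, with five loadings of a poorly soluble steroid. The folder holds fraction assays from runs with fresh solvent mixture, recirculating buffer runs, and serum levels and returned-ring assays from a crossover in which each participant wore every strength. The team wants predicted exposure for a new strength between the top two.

The solvent numbers come from rings constantly washed with fresh medium, so they tell me how fast the matrix can supply drug. The returned rings sat in roughly 0.5–0.75 mL of fluid. That little liquid may saturate despite ongoing absorption, leaving delivery flat above some loading. Neither the flow-cell ranking nor a square-root rule would reveal it.

First I will overlay the buffer runs. Overlap would make me suspicious, though a recirculating loop can saturate by itself. The deciding evidence is loading minus residual: do two strengths lose about the same mass in use, far less than in solvent, while staying mostly full? I cannot borrow a threshold from rings of another shape.

Second, I will sum the solvent fractions and fit P(t) = P0 + A(1 − exp(−αt)) + B(1 − exp(−βt)) at each loading. P0 is the burst, A is the fast pool, and B = loading − P0 − A. I need fractions within the first eight hours to pin down P0.

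Third comes the step I must get right. With amounts locked, I divide α and β by (1 + γ) and solve for the γ giving mean release at removal. Five loadings mean five values, since a pooled one would carry the solvent ranking straight into my predictions.

Fourth, I will fit γ against loading, perhaps quadratically, and interpolate for the new strength, whose solvent curve I should request. I will not extrapolate.

Fifth, the slowed release rate goes into a population pharmacokinetic model with separate absorption rates for burst and sustained release, and log-normal variability on γ. Serum concentrations and individual released amounts get fitted together.

Finally, I will drop a middle loading, refit and predict it, aiming for errors within 10% on both area under the curve and peak concentration. This approach rests on one product, with saturation never directly measured, and peaks are its weaker side, so I will report those errors separately.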